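When an inhibitor disturbs two processes that feed one measurement, its named target receives the credit for both.

Plant biologists dose Arabidopsis buds repeatedly with potassium iodide to remove hydrogen peroxide. For unknown reasons, the signal for another oxidant, superoxide, rises in the petals. A change in cell shape could therefore come from either oxidant.

Embryologists inject sea urchin eggs with Smad6 mRNA to inhibit the patterning signal BMP. Slightly too much also suppresses responses to a second signal, Nodal, probably through related machinery, and the embryo changes more than BMP loss would explain. In both cases, the reagent's label omits something that matters.

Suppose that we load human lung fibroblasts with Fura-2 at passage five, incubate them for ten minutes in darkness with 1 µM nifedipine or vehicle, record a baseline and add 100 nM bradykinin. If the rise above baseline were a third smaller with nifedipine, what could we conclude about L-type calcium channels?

This comparison assigns everything a drug does to one target, so any other action on the signal is counted as block. Here nifedipine corresponds to the iodide, and the overlooked quantity is calcium before stimulation. A higher baseline or partly emptied stores could shrink the bradykinin response with no L-type channels involved. The result would not establish their role.

Nifedipine alone can raise cytosolic calcium in lung fibroblasts even at 1 µM, although the evidence is limited and the mechanism untested. First apply 50 mM KCl, replacing equimolar NaCl. If bradykinin-responsive cells ignore this depolarisation, an L-type contribution is unlikely. Otherwise, on fresh coverslips, record two drug-free minutes and five to ten minutes of nifedipine wash-in, with matched vehicle runs. Add bradykinin only if the trace stays flat. If it rises, use a structurally unrelated blocker, also tested alone.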